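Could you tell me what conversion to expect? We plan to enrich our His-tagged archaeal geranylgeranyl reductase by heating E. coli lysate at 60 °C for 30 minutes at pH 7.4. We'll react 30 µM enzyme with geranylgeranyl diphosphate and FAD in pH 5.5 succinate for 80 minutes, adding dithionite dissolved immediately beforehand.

Stale reductant is the usual suspect in these assays, but yours will be fresh. I'm more concerned that the preparation selects for solubility under conditions that the reaction doesn't share. Such a selection gives no assurance about a different buffer, where protein can be lost unnoticed.

Your heat step selects at pH 7.4, and this reductase, prepared that way, largely precipitates at pH 5.5. Expect less conversion than 30 µM enzyme should give, perhaps little enough to make a good substrate seem inert. The evidence is only qualitative, so I can't offer a percentage. Heat damage or aggregation with host material may be responsible.

Skip the heating and use the tag, since affinity-purified enzyme tolerates this pH change. Bind clarified lysate to a little cobalt resin, wash with neutral buffer, and elute in 10 mM phosphate, 50 mM NaCl and 25 mM EDTA at pH 7.4. Introduce the succinate, at 100 mM, only as you assemble each reaction, and measure the final pH.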